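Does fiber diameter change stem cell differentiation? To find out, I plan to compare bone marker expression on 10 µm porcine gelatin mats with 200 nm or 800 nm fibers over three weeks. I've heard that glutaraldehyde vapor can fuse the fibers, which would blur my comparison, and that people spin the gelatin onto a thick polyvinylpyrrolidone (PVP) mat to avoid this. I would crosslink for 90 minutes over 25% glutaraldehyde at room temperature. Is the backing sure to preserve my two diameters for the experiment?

**Best answer:** For the 200 nm fibers during crosslinking, yes. On thick PVP they keep their shape and diameter under your conditions, and the gelatin then lasts more than a week in buffered saline. The backing collapses to a brittle film that can steady the mat for dry mounting and dissolve afterward.

I would expect the 800 nm fibers to hold up too, but that needs checking, as does survival for three weeks with cells. Whether PVP earns the credit by capturing moisture, simply pins the fibers down or accompanies gelatin that would have survived anyway is less clear.

Spin each diameter bare, on foil and on PVP, and crosslink them in separate, identical jars in a hood. Measure diameter and pore area by electron microscopy before crosslinking, afterward and after washing, then on spares kept in medium for three weeks. Relate marker expression to the washed diameters, since spinning values alone could mislabel your groups.

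Use bare mats if both sizes stay fibrous and mount intact. Otherwise, try PVP for both, and quench and seed only after confirming that the sizes remain distinct.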